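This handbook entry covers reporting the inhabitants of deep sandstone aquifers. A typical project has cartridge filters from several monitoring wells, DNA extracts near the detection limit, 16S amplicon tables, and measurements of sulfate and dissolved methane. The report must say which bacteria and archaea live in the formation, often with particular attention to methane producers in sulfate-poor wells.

1. Collect field and service water controls, and add extraction and no-template blanks. Contaminants differ between projects, so each needs its own set.

2. Sequence every control with every sample primer set, including one that detects archaea, even when no product is visible. This step matters most. Methanogens and other archaea can occur in extraction blanks, where bacteria-specific primers will overlook them.

3. Compare exact variants between wells and controls before filtering, using counts and prevalence. Published contaminant lists cannot substitute, because their source surveys concentrated on bacteria. An introduced methanogen survives them and looks at home in sulfate-poor water.

4. Examine adjacent and co-sequenced samples before discarding a shared variant, since aerosols and misread barcodes can move real sequences into blanks.

5. Confirm important taxa by fresh extraction, genomes, or culture, because no safe abundance cutoff is established.

6. Report recurring variants missing from suitable controls as probable residents, and those at comparable levels in controls as possible contaminants. Mark archaea as unresolved if no control could detect them, so readers know that residence went untested.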